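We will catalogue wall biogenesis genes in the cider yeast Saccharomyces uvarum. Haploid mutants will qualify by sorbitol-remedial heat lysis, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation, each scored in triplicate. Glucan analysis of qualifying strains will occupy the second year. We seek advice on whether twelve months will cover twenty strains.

Review. That schedule rests on entry criteria that all detect the same downstream state. Whatever else causes that state will pass every criterion, in every replicate. Similarly, repeated reconstructions of an ancient protein can agree on a false mutational history when they reuse one thin sample of sequences.

The state here is wall stress. In S. cerevisiae, excess glycerol produces all three phenotypes through turgor, despite an apparently strengthened wall. I suspect that S. uvarum can do likewise, which would inflate the catalogue and waste glucan analyses.

Before fixing the schedule, measure each strain's Zymolyase lysis rate and intracellular glycerol against the parent, and delete both GPD1 and GPD2. Budget second-year time for strains that digest quickly, contain normal glycerol and remain unsuppressed, and leave those with conflicting results unassigned.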